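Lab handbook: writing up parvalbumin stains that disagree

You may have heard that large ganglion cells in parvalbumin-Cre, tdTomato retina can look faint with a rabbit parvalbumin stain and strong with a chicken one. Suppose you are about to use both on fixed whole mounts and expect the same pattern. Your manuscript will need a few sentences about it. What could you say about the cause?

1. Describe the pattern directly. If the stains label the same cells but differ over which are bright, say so. It means that the choice of stain would decide which cells get called high expressers.

2. Attribute the difference to the complete staining setups. List each primary, dilution, secondary, fluorophore and channel. These vary together, so the comparison cannot single out the primary.

3. Offer causes only as possibilities. A primary might report parvalbumin unevenly across cell types, or tdTomato might bleed into the chicken stain's channel and brighten the large cells. State that it is unknown which stain is more faithful.

4. Test before saying more. Co-stain reporter-free retina, which removes tdTomato as a source of light. Use well-separated fluorophores and swap them in a second piece, because this separates the antibody from its detection.

5. Measure like with like. Avoid saturation, which flattens differences, and outline cells with an independent marker, so that neither stain selects them. Measure both stains in the same cells, subtract background, and divide large-cell by small-cell intensity for each.

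6. Let the outcome set the wording. A mismatch that tracks the fluorophore points to detection. One that tracks the antibody points to staining reagents, and you should then titrate both and apply each alone to exclude concentration effects and competition. Matching ratios support an expression reading, short of excluding a shared bias.

7. Settle any remaining conflict with another kind of measurement, such as an endogenous tag or mass spectrometry of sorted cells. Averaging or preferring the stronger stain establishes nothing, and tdTomato brightness marks recombination rather than parvalbumin level.

8. If you see the pattern and do no further tests, write: "Relative labeling intensity of large ganglion cells differed between the two staining setups specified in Methods. We did not determine the cause, and we report intensities separately for each setup."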